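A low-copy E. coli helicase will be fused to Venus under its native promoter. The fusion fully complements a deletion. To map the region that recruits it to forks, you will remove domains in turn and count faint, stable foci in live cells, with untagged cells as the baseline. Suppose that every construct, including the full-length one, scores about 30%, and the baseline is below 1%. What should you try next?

Model answer: One might first worry that the tag has disabled the helicase, but full complementation argues against that.

The weakness is that every test strain shares a component which the baseline lacks. In any such design, effects of the shared component are attributed to whatever is attached to it. In malaria parasites, for example, candidate activating domains can appear to work because their common DNA-binding partner, TetR, drives the reporter by itself.

Here the shared component is Venus. Reading the foci as recruitment would suggest several redundant binding regions, and prompt double deletions to explain binding that was never demonstrated. Unfused Venus from a low-copy promoter can give apparently immobile foci, at fork-like positions, in about 30% of cells. Why is unknown, and laboratories report mixed results, so it needs testing on this microscope.

The next construct should therefore lack the entire helicase coding sequence, while retaining its transcription and translation signals. Compare brightness and growth, then score it beside the full-length fusion in independent experiments. Include washed stationary-phase cells to test replication dependence, and tagged DnaX, HolD and HolA to calibrate sensitivity. Resume mapping only if the full-length fusion exceeds both the Venus-only and non-replicating controls. Otherwise, report that fork binding was not detected at the calibrated limit, perhaps three copies per fork.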